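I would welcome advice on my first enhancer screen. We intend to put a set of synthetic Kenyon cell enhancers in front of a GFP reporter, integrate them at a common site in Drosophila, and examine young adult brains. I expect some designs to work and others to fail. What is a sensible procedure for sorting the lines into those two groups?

Lines that show no GFP in such a screen can be missing the Kenyon cell marker Dachshund as well, and this can involve most or all of the negatives. You need to see the cells before you fail a design, so allow for a third group.

Stain each dark line for GFP, Dachshund, nuclei and Fas2, in one batch with a working line and the landing-site stock. Scan right through the Kenyon cell clusters and compare them with those controls. Look for Dachshund in other neurons of the same brain, and redo the stain if it is absent there.

Normal cells without GFP go in the inactive group. A Kenyon cell region that specifically lacks both signals goes in the inconclusive group. It is tempting to suspect dead or transformed cells, but I wouldn't bet on that over a weak marker and a dud enhancer. My first try would be an outcross or an independent transformant. Meanwhile, describe both signals as undetectable, and calculate your success rate as active lines over all lines tested.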